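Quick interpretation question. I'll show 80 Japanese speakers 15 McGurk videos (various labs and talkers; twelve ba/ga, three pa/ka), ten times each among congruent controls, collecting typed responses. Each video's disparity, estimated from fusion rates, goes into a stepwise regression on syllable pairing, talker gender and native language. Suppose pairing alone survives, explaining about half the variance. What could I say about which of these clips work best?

What I notice first is that only three clips are pa/ka, and the set comes from different talkers and labs. Talkers vary a lot in how well they elicit fusion, and gender and native language capture little of that. If those three happen to share a talker or a recording style, the pairing term could be carrying that difference.

Would that change your answer, though? It would if you wanted to claim that switching syllables makes any talker more effective. But you're asking which of these clips work best, and each clip comes with its face, voice and syllables fixed. One that fuses well because of its talker still fuses well. You also measure every clip directly, with 800 trials from the same 80 people, so differences in listener susceptibility are shared across clips and large gaps should be clear. The possible confound doesn't disturb that comparison.

So you can say that, in this set and for Japanese speakers, the pairing with the lower mean disparity works better on average, since lower disparity means more fusion. The sign of the coefficient will tell you which pairing that is. It accounts for about half the variation between clips, and gender and native language add no detectable predictive value. Because the other half remains, choose individual videos by their own disparity estimates, taking the lowest and treating close neighbours as ties.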